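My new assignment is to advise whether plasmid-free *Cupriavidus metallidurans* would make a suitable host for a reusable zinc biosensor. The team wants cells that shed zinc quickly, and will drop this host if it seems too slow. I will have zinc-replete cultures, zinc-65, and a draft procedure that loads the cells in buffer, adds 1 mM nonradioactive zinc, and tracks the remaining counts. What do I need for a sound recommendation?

My recommendation will rest on the loss rate, and that rate depends on how much zinc I add. With these cells in buffer, a 1 mM chase makes initial net tracer efflux roughly 40% slower than a 0.1 mM chase, most likely by overloading them. If I followed the draft, I could reject a usable host because of my own assay conditions.

So I will use 0.1 mM. I will load with 1 µM zinc-65 for 20 minutes, take a starting sample, and follow the chase for 20 minutes. Dividing each count by the starting count gives the fraction retained, and the initial decline gives my rate.

I must not present that number as the sensor's reset speed in clean water. Even this chase adds zinc to the cells, and I don't expect it to stop tracer uptake.

If the team proposes another species, I will split a loaded batch between 1 mM and 0.1 mM, trying the lower first if the higher consistently leaves more label. For this host, I will base my advice on net loss at 0.1 mM.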